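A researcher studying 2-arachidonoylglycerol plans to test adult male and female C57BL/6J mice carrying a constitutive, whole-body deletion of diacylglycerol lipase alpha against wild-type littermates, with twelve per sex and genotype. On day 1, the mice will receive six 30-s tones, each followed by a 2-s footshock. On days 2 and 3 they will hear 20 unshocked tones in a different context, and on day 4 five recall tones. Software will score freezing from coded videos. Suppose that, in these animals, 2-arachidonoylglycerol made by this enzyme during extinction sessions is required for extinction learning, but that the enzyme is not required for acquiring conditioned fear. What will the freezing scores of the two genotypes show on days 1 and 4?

Let's follow a knockout mouse through the experiment. On day 1 it hears tones, feels shocks and forms the association, which we are told does not need the enzyme. On days 2 and 3, each unshocked tone would normally recruit on-demand 2-arachidonoylglycerol synthesis to support extinction. Our mouse lacks that source throughout, so it reaches day 4 with its fear largely intact.

We should ask whether lifelong deletion has changed its circuits. To overturn our prediction, compensation would have to replace the missing signal, or development would have to disrupt conditioning itself. The beta isoform substitutes poorly at synapses, and our premise gives no reason to expect failed acquisition. Developmental effects would complicate attributing the deficit to adult enzyme activity, but they are unlikely to reverse it.

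Our mouse may also react differently to handling or a new chamber, shifting the immobility that software scores. That would have to be large to obscure failed extinction, and pre-tone freezing would reveal it.

We therefore expect both genotypes to show similar increases in freezing across the six tones on day 1. On day 4, wild types should freeze relatively little, while knockouts of both sexes should freeze clearly more, remaining near their levels at the start of extinction.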